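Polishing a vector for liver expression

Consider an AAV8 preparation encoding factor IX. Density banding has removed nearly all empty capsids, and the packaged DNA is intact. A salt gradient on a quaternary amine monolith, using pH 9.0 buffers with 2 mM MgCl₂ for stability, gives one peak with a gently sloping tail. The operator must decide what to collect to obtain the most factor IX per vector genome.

The 2 mM magnesium deserves attention, because this additive also controls selectivity, and that concentration is unverified for AAV8. Density-purified vector includes full capsids distinguished mainly by an exposed VP1 N-terminus, with little extra deamidation. When they overlap the product, a tighter cut removes only some.

Raise MgCl₂ to 10 mM in both buffers, elute linearly to about 250 mM NaCl, and leave the resulting late peak out of the pool. Neutralize without delay. Any improvement will probably be modest. Support for these particles' lower potency is limited, so measure expression across several matched genome doses.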